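Faint ketone labelling in river organic matter is easily read as a shortage of reagent. Yet a large excess of the labelling mixture gives almost as little product as an underdose. The best dose lies between them, for reasons that nobody knows.

Centrifuging blood sets a similar trap. A moderate spin removes platelets that inflate readings of the lipid sphingosine 1-phosphate, but a long, hard spin raises the reading slightly again, possibly by squeezing red cells. Both procedures have a best setting short of the maximum.

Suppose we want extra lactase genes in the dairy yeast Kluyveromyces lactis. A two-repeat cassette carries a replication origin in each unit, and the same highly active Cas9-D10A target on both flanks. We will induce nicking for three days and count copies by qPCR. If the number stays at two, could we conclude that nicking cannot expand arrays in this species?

Only the most forceful setting is being tested. When output rises and then falls, one poor result cannot distinguish too little drive from too much. Nicking here corresponds to reagent dose or spin, and added copies to the useful output, so we might abandon a workable species.

In Saccharomyces cerevisiae, two strong nicks can be less than additive or fail outright, perhaps because simultaneous breaks obstruct repair. For K. lactis this is a suspicion to test. Keep one strong target and replace the other, trying a moderate guide and a weak one, since even a nearly inactive guide can help. Measure each alone in the finished cassette, alongside the pairs and a no-guide control, in triplicate. Expansion with an unequal pair would overturn the negative conclusion.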